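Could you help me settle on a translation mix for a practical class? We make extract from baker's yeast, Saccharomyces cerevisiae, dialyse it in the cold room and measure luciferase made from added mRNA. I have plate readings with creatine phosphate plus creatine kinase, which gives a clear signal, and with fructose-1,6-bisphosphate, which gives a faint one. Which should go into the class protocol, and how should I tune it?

Your light readings depend on how well each reaction replenishes ATP. Creatine phosphate does this through the kinase you add, whereas fructose-1,6-bisphosphate (FBP) must pass through the yeast's glycolysis. Dialysis probably washes out small molecules that pathway requires, so make an undialysed extract before dropping FBP.

1. Suspend each gram of washed yeast in 1 mL of 30 mM HEPES (pH 7.4), 100 mM potassium acetate, 2 mM DTT and protease inhibitors. Beat cold with 0.5 mm zirconia beads, initially twice for 15 seconds. Spin for five minutes at 1,500 g and ten at 8,000 g.

2. Dialyse only half. Give both halves each fuel at 20 mM, using 35% extract, the same luciferase and blanks without mRNA. This is the decisive test.

3. In undialysed extract, try all eight combinations of including or omitting 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mm phosphate, in triplicate. Keep only helpful additions. Supplements do not seem to undo desalting, and NAD can reduce output from crude extract.

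4. Vary FBP, magnesium, buffer, nucleotides and potassium in a central composite design, fitting squared and pairwise terms because the optima depend on one another. Begin around 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 140 mM potassium acetate, 0.5 mM ATP, 1 mM other NTPs and 0.1 mM amino acids. Give creatine phosphate its own optimisation.

5. Examine lack of fit and predicted R², then repeat with fresh extracts. Teach the crude FBP version if it at least equals your best creatine phosphate mix.

In Pichia, skipping desalting can move FBP from behind to roughly double the creatine phosphate yield, although support for that figure is limited. FBP can drive synthesis in Saccharomyces, but an advantage there is unproven, so let your readings decide. If the class needs dialysed extract, keep creatine phosphate.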